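A threshold can turn a difference of degree into what looks like a difference of kind. Set up a test around a strong responder, and weaker ones may give you nothing at all.

Take the yeast protein Chk1, which is phosphorylated after DNA damage and then runs more slowly on a gel. Wild type gives an obvious shifted band. A weakly phosphorylated mutant may show none, until you concentrate the protein and probe with a phospho-specific antibody.

Or take LRRK2, a protein readily stained in human immune cells. With the same procedure, normal mouse cells can be indistinguishable from cells lacking the gene, probably because they make less of it. Both tests report "some" as "none".

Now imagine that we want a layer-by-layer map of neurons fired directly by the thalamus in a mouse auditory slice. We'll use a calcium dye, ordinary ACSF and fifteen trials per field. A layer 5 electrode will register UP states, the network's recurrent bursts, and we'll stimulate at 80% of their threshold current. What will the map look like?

The network is our wild type, the strong responder around which we've built the test. Neurons that need more input correspond to the faint mutant or the mouse cells. So expect a few erratic responders, and a temptation to conclude that whole layers have no direct targets. There is one difference: these neurons really aren't spiking, so a more sensitive detector won't recover them.

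No analogy could tell you which threshold comes first. That comes from recordings, still few, in which UP states often begin below the current needed for short-latency spikes. Duck under the bursts and you lose the direct cells too. So choose a current, typically 50–100 μA, that reliably gives UP states in ordinary ACSF but none with calcium raised to 4 mM and magnesium to 4.2 mM. Verify that the early field potential survives the switch unchanged, and make your map in the high-divalent solution.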